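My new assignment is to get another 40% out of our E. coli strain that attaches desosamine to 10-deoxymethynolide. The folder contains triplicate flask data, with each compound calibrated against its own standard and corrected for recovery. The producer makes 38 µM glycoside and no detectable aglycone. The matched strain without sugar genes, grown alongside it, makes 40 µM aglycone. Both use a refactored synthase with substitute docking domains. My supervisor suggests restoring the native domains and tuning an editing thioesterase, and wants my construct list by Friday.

Before ordering anything, I want to be sure the synthase is the right target. An empty aglycone trace would not settle that alone, because installing deoxysugar genes can slash polyketide production while everything left still gets glycosylated. When that happens, the producer makes far fewer moles than the aglycone-only strain, and removing competing TDP-sugar pathways comes first.

The folder already answers this. Glycoside plus leftover aglycone, divided by the control's aglycone, is (38 + 0)/40, or 0.95. The figures are molar and properly calibrated, so I can trust the comparison. The sugar genes have cost essentially nothing, and there is no collapsed output to restore.

I'll go ahead with my supervisor's suggestion. My list will have one construct with native docking domains and a small series of thioesterase expression levels. I'll grow each beside the current producer in three biological replicates, keep whichever raises absolute glycoside titre, and then try the winners together. Such changes tend to bring less than a doubling, but that could be enough for our target.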